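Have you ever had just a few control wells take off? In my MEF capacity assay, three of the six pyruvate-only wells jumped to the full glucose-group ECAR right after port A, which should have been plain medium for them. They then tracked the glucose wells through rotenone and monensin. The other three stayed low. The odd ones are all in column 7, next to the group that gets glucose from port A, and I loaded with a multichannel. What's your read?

Those three wells almost certainly got glucose from port A. The timing, the full-sized response and their position all fit the multichannel going one column too far, or being refilled from the glucose reservoir. A trace of carryover would more likely give partial, uneven rises, and pyruvate alone wouldn't sustain that ECAR after rotenone.

First check that the software's plate map matches your loading plan. If you still have the plate, test medium from column 7 with a glucose assay or meter, alongside a low control and a glucose well. Millimolar glucose settles it. An OCR dip after port A that matches the glucose group would also support it.

I'd exclude the three as a suspected loading error, record why, and keep their traces. The other three controls are usable if they agree, but check any other wells loaded in the same stroke. Repeat the plate if that comparison is central to a figure.

Next time, load the plain medium first with fresh tips and its own reservoir, before bringing out the glucose. Keep a printed map beside the cartridge and cover the columns you aren't loading. It also helps to split the controls between two separate columns, so one slip can't take them all. If it recurs despite that, make fresh control injection medium and test the old tube for glucose.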